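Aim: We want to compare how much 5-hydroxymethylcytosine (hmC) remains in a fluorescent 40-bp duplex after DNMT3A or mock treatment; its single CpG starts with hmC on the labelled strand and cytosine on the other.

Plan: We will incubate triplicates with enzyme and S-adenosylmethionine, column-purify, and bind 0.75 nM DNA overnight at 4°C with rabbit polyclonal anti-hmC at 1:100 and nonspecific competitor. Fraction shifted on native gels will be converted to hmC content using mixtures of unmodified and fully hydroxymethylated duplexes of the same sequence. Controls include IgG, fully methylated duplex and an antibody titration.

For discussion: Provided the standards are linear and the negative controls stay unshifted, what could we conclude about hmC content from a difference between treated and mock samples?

Our gel measures how much duplex stays bound to antibody, which depends on both the amount of hmC and how well the antibody holds it. Converting shift into content assumes that treatment leaves that affinity alone.

With DNMT3A and S-adenosylmethionine, we have a specific reason to doubt this. The cytosine on the unlabelled strand is a substrate for ordinary methylation, so we expect some treated duplexes to carry hmC opposite methylcytosine, while the mock retains hmC opposite cytosine. The new methyl group would sit in the major groove right beside the base being recognized. It could obstruct the antibody, or stabilize the duplex so that hmC is exposed less often. We would then see a smaller shift with every hmC still present. It could also improve binding and mask a real loss. We cannot predict the size or direction for this polyclonal.

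Some other explanations are less worrying. Column purification should remove DNMT3A, so a shift from bound enzyme is unlikely. Modest differences in recovery should largely cancel because we measure a fraction within each lane. An unshifted methylated duplex would also rule out appreciable binding to methylcytosine alone.

However, that control contains no hmC, so it cannot tell us whether a neighbouring methyl group changes recognition. Linear standards do not settle it either, since mixtures of a binding and a nonbinding duplex should give a line anyway. Our positive standard also has hmC on both strands and may bind better than our starting substrate. The titration would help only if it compared the actual substrate with its methylated product.

As planned, we could conclude that treatment changed antibody binding, but not that it changed hmC content, and we can be confident of that limit. Before interpreting a difference, we should anneal the same labelled hmC strand to unmethylated and methylated complements and titrate the antibody against both. Their hmC content is identical, so any gap reveals the effect of the opposite strand. Any claim of hmC loss should then rest on nucleoside mass spectrometry of the treated and mock DNA.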